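On a quick reading, I'd have blamed yolk in fruit flies kept cold for two months on a faulty incubator. In fact, yolk becomes scarce at about three weeks and then returns in unbroken cold, probably because the ovarian arrest weakens. Longer treatment doesn't mean deeper arrest.

My other reading was on zebrafish larvae in a kinase inhibitor. The target's phosphorylation drops, then recovers over days although the drug is replaced daily, possibly because the larvae make more kinase. In both, the conditions persist while their effect slips away.

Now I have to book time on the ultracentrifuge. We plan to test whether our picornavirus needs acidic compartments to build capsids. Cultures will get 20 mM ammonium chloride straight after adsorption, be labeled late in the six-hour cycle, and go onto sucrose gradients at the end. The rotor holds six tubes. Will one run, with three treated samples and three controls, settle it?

I'd be looking at the equivalent of two-month flies or late larvae, since every treated culture would build capsids after hours of exposure. The peaks could look normal, and I might declare acidification unnecessary. But in one picornavirus whose peaks survive continuous treatment, the same dose first added around three hours, during exponential growth, can leave newly labeled capsids undetectable.

I can't assume the larvae's explanation, because the abrupt pH change might itself do harm. Nor is earlier sampling enough, since I need to move the start of treatment.

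Before booking, I'll measure our growth curve, start the drug in separate cultures hourly from adsorption to plateau, and harvest together for titer and RNA. Then each run will compare continuous treatment, addition at the most sensitive time, and their medium-change controls. I'll book three runs, and check viral protein synthesis before attributing any missing peak to assembly.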